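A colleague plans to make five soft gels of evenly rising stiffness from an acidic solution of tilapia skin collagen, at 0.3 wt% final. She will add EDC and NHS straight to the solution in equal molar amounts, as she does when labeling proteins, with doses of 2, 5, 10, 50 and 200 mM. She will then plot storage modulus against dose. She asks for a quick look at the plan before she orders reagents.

The change that matters most is to cut the NHS to one tenth of the EDC. When this collagen is gelled straight from acid, NHS:EDC ratios of 1 or 0.5 compress the range of stiffness and make the response to dose nonlinear, so even steps are hard to obtain.

Her doses also need moving. At a ratio of 0.1, even 10 mM EDC makes only a thin, unstable gel, which rules out her lowest three points. Her highest buys little, because the modulus flattens near 1,650 Pa at 150 to 200 mM. She should keep some NHS, since omitting it leaves gels two to three times softer.

I would have her first cast triplicates at final EDC/NHS concentrations of 22/2.2, 50/5 and 100/10 mM, expecting roughly 150, 800 and 1,500 Pa. Her lot could behave differently, so she should measure them at 37 °C after 24 hours and confirm that storage modulus exceeds loss modulus. She can order the reagents now and pick her five doses from that curve.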